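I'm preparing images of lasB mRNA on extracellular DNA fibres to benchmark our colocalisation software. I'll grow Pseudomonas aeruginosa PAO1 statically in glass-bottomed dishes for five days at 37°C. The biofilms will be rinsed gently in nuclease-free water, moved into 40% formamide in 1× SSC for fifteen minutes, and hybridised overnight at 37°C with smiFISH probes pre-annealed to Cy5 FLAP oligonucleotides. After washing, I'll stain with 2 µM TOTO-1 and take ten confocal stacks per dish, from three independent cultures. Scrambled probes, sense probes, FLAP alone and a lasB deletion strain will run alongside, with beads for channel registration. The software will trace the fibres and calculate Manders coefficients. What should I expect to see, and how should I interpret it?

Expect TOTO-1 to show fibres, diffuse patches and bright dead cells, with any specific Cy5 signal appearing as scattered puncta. Whether any will lie on fibres is another matter. Does being outside a cell make a transcript accessible? RNA that stays attached through overnight incubation and washing must be firmly held, and the same contacts could exclude a probe.

That is only a suspicion, and it took experiments to suggest an answer, for which the evidence is still limited. Intact fibres generally give little or no lasB signal even when they carry the RNA, and labelling appears once some DNA is trimmed away. Blank fibres under your protocol would therefore be no evidence of absence.

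To check this in your dishes, add 30 minutes at 37°C with 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I ahead of the formamide. Choose the least enzyme that reveals Cy5 while leaving fibres continuous enough to trace. Apply that dose to every control, and keep an undigested dish as your structural reference. Read signal above the controls as exposed lasB RNA, comparing Manders coefficients only between equally digested samples.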